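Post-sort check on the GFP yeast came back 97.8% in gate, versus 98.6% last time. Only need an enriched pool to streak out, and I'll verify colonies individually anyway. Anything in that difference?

No, nothing that matters for what you're doing. A difference of 0.8 percentage points is ordinary variation between sorts, and counting noise, a little debris or a few cells drifting across the gate edge can easily account for it. At 97.8% you have a very well enriched pool, and you're verifying colonies anyway.

Go ahead and streak it out, and pick the same number of colonies you normally would.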